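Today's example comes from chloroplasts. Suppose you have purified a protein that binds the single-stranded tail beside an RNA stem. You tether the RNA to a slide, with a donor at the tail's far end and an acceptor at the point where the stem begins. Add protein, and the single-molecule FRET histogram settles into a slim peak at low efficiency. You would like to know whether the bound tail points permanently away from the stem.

Think about what that acceptor can see. Efficiency is E = 1/[1 + (r/R0)^6], with r the dye separation and R0 the Förster radius. If R0 is 5.4 nanometers, going from 0.9 to 0.4 takes just two nanometers. The tail could curl onto a different part of the stem and give you only a feeble response.

So the main thing you must do is move the acceptor. Leave the donor alone and make three RNAs, labeled at the junction and roughly four and eight base pairs into the stem. Each move shifts the dye along the helix and well around it. Run all three under the same conditions, and don't assume the deepest will be best.

Next, measure every RNA with and without protein, since each has its own baseline.

Then go through hundreds of traces, recorded with frames no longer than 100 milliseconds. Brief visits by a minority of molecules disappear in a histogram. Report the fraction that move, and compare the distributions of those moving molecules across positions. Use the widest reproducible range for kinetics. The position with the highest FRET tells you roughly where the tip comes closest.

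Finally, establish that the protein is still there during the spikes. They should continue after washout and be independent of protein concentration, and binding should withstand unlabeled competitor. Spikes higher than the folded bare RNA argue against simple refolding. A dye on the protein gives another check.

This reasoning comes from one protein–DNA system in vitro, and RNA helices have a different shape, so let your own comparison choose the position. Dye orientation and environment also keep distances approximate. Your tail may really be extended. With one acceptor, though, you can say only that no close approach between those sites was seen at your time resolution, and that looping elsewhere remains possible.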